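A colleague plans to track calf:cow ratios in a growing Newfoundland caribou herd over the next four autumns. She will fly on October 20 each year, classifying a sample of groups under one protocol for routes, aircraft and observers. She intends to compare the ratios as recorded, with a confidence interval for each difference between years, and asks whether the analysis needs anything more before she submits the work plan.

Her analysis is sound. The thing to look for in a comparison of partial autumn counts is whether they fall at different points in the season. In this population's growth phase, later surveys run higher by something like 10 calves per 100 cows per month, averaged across herds and years. Had she planned October flights in one year and November flights in another, she would have needed to estimate a date slope and carry both its confidence limits into the comparison.

All her flights are on October 20, however. The allowance for timing is the daily slope multiplied by the gap in days, and her gap is zero. Moving every ratio to some reference day would shift them all equally and leave each difference as it was. Her single protocol also keeps the methods comparable.

That leaves sampling error, which she already plans to estimate. She should treat groups as the sampling units and report a change where the interval for a difference excludes zero. I recommend approving the plan as written, with no date adjustment.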